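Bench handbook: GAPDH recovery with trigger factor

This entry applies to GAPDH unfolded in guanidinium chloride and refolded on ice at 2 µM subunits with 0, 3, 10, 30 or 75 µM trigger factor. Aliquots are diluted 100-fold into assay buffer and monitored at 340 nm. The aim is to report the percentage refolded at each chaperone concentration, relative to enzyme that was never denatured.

1. Set the recording time with the 75 µM sample, trying 40 minutes at 15-second intervals. Nearly folded subunits remain inactive until assembled, and chaperone rebinding can stretch this lag past ten minutes.
2. Match enzyme amounts and dilutions, provide ample substrate, and read immediately. Assembly depends on concentration, and native enzyme runs fastest early.
3. Keep recording after the slope stops increasing. Initial rates overlook more recoverable enzyme with each increase in chaperone.
4. Locate and fit each trace's steepest sustained linear section using a sliding window. One fixed interval cannot suit different lags.
5. Calculate percent yield as 100 × (S − B)/(N − B), where S and N are the steepest sample and native slopes and B is the blank slope. This counts subunits capable of assembly as well as finished enzyme.
6. Note when the fitted line crosses the starting absorbance, so that lag is reported apart from yield.
7. Mark yields as lower bounds if substrate depletion or product accumulation cuts acceleration short, because the full rate was never reached.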